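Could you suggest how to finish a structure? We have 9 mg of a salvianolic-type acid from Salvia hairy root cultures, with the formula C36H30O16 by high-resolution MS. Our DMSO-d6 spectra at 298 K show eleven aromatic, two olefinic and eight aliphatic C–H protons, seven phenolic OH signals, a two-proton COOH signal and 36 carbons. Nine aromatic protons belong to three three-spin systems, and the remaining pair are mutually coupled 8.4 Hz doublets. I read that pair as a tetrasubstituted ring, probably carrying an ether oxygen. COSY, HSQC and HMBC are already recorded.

Your reading of the ring is sound, and you can work from the spectra you have.

With this family, I first check the hydrogen balance. Aromatic and oxymethine signals sometimes broaden beyond detection in DMSO-d6, particularly around an aryl ether next to a carboxyl group, making a trisubstituted ring look tetrasubstituted. A shortfall would call for a few microlitres of D2O and a recount, then warm HSQC and HMBC if necessary. You have observed 21 C–H protons and nine exchangeable ones, which supply all 30 in the formula. No hydrogen is left to be hidden, so those experiments are unnecessary.

I would proceed in the ordinary way.

1. Use HSQC to attach each C–H proton to its carbon, and identify any methylene pairs. List the remaining carbons as carbonyl, oxygenated aromatic or other nonprotonated carbons.
2. Trace the aromatic systems and side chains in COSY. Measure the olefinic coupling, for which a value near 16 Hz indicates a trans double bond.
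3. Assign each three-spin ring from its splittings. An ortho doublet, a meta doublet and a doublet of doublets indicate 1,2,4-trisubstitution.
4. Assign the 8.4 Hz pair as adjacent protons on the tetrasubstituted ring. Use their three-bond HMBC correlations to identify its substituted carbons.
5. Join the side chains to the rings by HMBC, and locate esters through correlations from oxymethine protons to carbonyls. Look for a correlation across the proposed ether, and add NOESY only if that connection remains unclear.
6. Check that the finished structure has the 22 degrees of unsaturation your formula requires. Compare its shifts with published values in the same solvent, starting with salvianolic acid B, which shares that formula.

This should establish the connectivity. Absolute configuration will need separate evidence, such as circular dichroism.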